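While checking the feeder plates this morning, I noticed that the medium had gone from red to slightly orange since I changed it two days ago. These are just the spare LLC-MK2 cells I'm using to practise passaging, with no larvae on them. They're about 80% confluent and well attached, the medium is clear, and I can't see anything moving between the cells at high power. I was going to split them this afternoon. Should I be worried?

No, that sounds like a healthy culture. Phenol red shifts from red towards orange as cells release lactate and other acids, and a slight change after two days at 80% confluence is just what you'd expect. Clear medium and well attached cells are reassuring too.

Go ahead and split them this afternoon. If your lab has no set protocol, this works for a T25 or a 60 mm dish:

- Remove the medium and rinse with PBS free of calcium and magnesium, since leftover serum inhibits trypsin.
- Add 0.5 to 1 mL of trypsin-EDTA and leave at 37 °C for about 3 to 5 minutes, a little longer if they're still clinging.
- Once they round up and come loose with a tap, add about 4 mL of complete medium and pipette gently to break up clumps.
- Reseed at 1:4 to 1:6, and expect to split again in three or four days.

Slide the new plates back and forth and side to side rather than swirling, which piles cells in the middle. It's also worth noting the ratio and how long they take to fill in, so you can time real feeders for the day your larvae arrive.

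In future, the signs to act on are cloudiness, fuzzy growth, or medium turning yellow overnight in a sparse culture.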